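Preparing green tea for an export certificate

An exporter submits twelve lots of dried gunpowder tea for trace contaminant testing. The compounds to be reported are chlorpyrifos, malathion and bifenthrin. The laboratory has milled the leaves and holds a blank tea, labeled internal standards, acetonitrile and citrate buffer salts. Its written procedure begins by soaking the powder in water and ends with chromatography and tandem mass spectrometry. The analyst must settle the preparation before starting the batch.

Soaking can be costly in citrate QuEChERS when the targets are bases such as atropine and scopolamine. These are protonated at pH 5 to 5.5 and probably remain partly in the water layer. The three pesticides requested here are neutral at that pH and strongly favor acetonitrile, so that cause of loss is absent. The analyst should hydrate as usual. Water swells the dried leaf and gives the solvent access to residues within it, and omitting it risks low results.

The ordinary procedure runs as follows.

1. Place 2 g of milled tea in a 50 mL tube, add 10 mL of water and let it stand for about 30 minutes.
2. Introduce the internal standards and 10 mL of acetonitrile, and shake vigorously for at least one minute.
3. Add 4 g of magnesium sulfate, 1 g of sodium chloride, 1 g of trisodium citrate dihydrate and 0.5 g of disodium hydrogen citrate sesquihydrate. Shake immediately for one minute to prevent clumping.
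4. Separate the layers by centrifuging at about 3,000 × g for five minutes.
5. Transfer 6 mL of the upper layer onto 150 mg of primary secondary amine and 900 mg of magnesium sulfate. Shake for 30 seconds and centrifuge.
6. Stabilize the cleaned extract with 10 µL of 5% formic acid in acetonitrile per milliliter, and measure it against calibrants prepared in blank tea extract.

Routine quality control still applies. The batch should include a reagent blank, a tea blank and a tea spiked near the reporting limit. Dividing the raw area of that spike by the area of an equivalent spike added after extraction gives absolute recovery. If the controls meet the laboratory's criteria, and retention times and ion ratios confirm any positives, the twelve lots can be reported.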